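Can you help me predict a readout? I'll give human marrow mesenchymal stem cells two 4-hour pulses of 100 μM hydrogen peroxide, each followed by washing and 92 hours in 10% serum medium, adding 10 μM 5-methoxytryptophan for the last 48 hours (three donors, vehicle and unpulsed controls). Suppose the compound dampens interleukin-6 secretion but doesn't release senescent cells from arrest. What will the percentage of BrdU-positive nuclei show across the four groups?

BrdU marks nuclei that synthesise DNA during labelling, so I'm predicting entry into S phase. It doesn't report secretion. Two sublethal peroxide pulses with days of recovery should leave many cells durably arrested, and a cell that makes less interleukin-6 but stays arrested will remain unlabelled.

Could anything else give a signal? Repair of oxidative damage incorporates some BrdU, but far less than replication, and most repair should be over 92 hours after the last pulse. Cells that escaped senescence will label, and lowering interleukin-6 might alter their cycling. To shift the total much, though, they would need to be both numerous and strongly responsive within 48 hours. The compound also arrives 44 hours after the second pulse, too late to intercept the peroxide, so I'd expect little change by that route.

Could anything hide the signal? The unpulsed cells have eight days to grow, and if they become confluent, contact inhibition will lower their labelling and shrink the contrast. Sparse seeding or splitting takes care of that, and I'd make sure they are subconfluent and all groups equally recently fed when BrdU goes in.

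If the compound did nothing at all, I'd see two high groups and two low groups, and your supposition predicts the same pattern. Unpulsed cells with vehicle and with 5-methoxytryptophan should both label well, assuming it has no separate effect on normal growth. Pulsed cells with vehicle should be much lower, and pulsed cells with the compound about equally low. As rough figures for a day's labelling, I'd expect 40 to 70% in the unpulsed pair and 5 to 20% in the pulsed pair, varying by donor. That lack of rescue would fit the compound working as you suppose, and its effect would show in secreted interleukin-6 normalised to cell number.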